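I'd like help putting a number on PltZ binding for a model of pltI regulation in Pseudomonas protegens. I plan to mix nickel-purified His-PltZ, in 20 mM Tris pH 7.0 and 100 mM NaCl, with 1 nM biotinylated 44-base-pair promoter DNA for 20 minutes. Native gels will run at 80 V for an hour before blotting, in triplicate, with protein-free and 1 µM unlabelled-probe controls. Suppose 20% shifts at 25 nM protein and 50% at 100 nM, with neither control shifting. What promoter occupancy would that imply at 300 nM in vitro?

With only 1 nM probe, free protein is close to total protein, so simple binding gives a bound fraction of P/(Kd + P). Half shifting at 100 nM sets the apparent Kd at 100 nM, which predicts 25/125, or 20%, at 25 nM. Your two points therefore agree without any need for cooperativity.

If that number later proved misleading despite good controls, I would look first at specificity. A thousandfold excess of the same unlabelled DNA would soak up a general DNA-binding protein as well as a specific one. It argues against binding to biotin itself, but doesn't prove sequence recognition. For nonspecific binding to explain your result, though, PltZ or a contaminant would have to hold half of a short probe at just 100 nM protein, in roughly 100 mM salt, and stay on through electrophoresis. That is possible, but much less likely than a TetR-family regulator binding its own target promoter. A discrete shifted band would support that reading, and a scrambled competitor would check it cheaply.

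The controls also can't see complexes falling apart during the hour in the gel, which would make you underestimate occupancy. Low ionic strength and confinement in the gel tend to preserve complexes, and substantial loss would usually leave a smear between the bound and free bands. Nothing you describe suggests it is large enough to warrant a correction.

I would use 300/(100 + 300), giving about 75% occupancy at 300 nM in vitro. Enter 100 nM as an apparent Kd for this preparation and buffer, with a Hill coefficient of about one, and state whether protein is counted as monomer or dimer. A constant inactive fraction would change the intrinsic Kd but not the 75% prediction for the same preparation.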